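**Strict human read removal and bacterial richness**

When removing human reads from metagenomes, you might expect a stricter filter to leave species counts intact, especially if it loses almost no viral reads in simulations. Yet in nasal short reads already cleaned with default Bowtie2 against GRCh38, a second pass with `--very-sensitive-local` and mates unpaired cuts the bacterial species that Sylph detects per sample with GTDB by about two-thirds. Shannon diversity falls and evenness rises. Overall composition barely moves, so a small Bray-Curtis dissimilarity does not show that richness is preserved.

The strict pass itself causes the drop, whether the reference is GRCh38 or T2T-CHM13. One possible but unproven explanation is that it discards real bacterial reads and pushes scarce species below detection, although it may instead eliminate false species calls arising from residual human reads. Don't assume that either count is the true one.

Consistent depletion shows up in a small minority of all the species detected across samples, mainly Pseudomonadota and Actinomycetota. SRA Human Scrubber, which loses even fewer viral reads, also changes richness. The drop isn't established for other body sites, other profilers, long reads or reads first cleaned against T2T-CHM13, so check those cases too. For SARS-CoV-2, RSV and influenza A consensus genomes, strict filtering remains appropriate, as read loss in synthetic mixtures is negligible and coverage is essentially unchanged.

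For public deposition, use Bowtie2 `--very-sensitive-local` with mates unpaired against T2T-CHM13, discarding both mates if either aligns, and start there for similar short-read data. In synthetic mixtures, it leaves about a quarter as many human reads as default GRCh38 filtering and takes over twice as long. Filtering against GRCh38, even strictly, can leave enough to reveal sex. Finding no remaining human reads with the filter's own settings and reference is circular and does not prove anonymity.

Before analysing diversity, refilter 5 to 10 of your default-cleaned samples with the strict settings and profile both versions identically, which reveals the effect on richness. If richness drops, first try mapping the discarded reads to T2T-CHM13 and to a few lost species' genomes. Prefer the default-cleaned version for diversity analysis only if those reads match the bacteria better than human and spread across their genomes.

Treat the host filter as part of the richness measurement, and report its settings and reference with every count. Before interpreting a difference in richness as biological, make sure that all the samples, including any public data, were filtered identically.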